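A bacterial suspension can stay cloudy for an hour with a weakened wall-digesting enzyme, then clear quickly. A short assay designed around the normal enzyme records that variant as inactive, although it eventually kills about as well.

Likewise, the channel activator Yoda1 dehydrates red cells within minutes in calcium-rich saline, but needs hours in culture medium, probably because calcium is lower there. Early samples miss the effect. Each assay inherits its stopping time from a faster case.

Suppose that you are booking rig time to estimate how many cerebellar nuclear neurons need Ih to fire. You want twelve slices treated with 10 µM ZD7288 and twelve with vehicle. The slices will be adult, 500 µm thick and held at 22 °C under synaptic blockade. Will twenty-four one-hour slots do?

The slot imposes a cutoff, and responses arriving after it become negatives. Baseline and synaptic blockade take 40 minutes, leaving 20 for the drug. In comparable spinal slices, sparse evidence puts nearly complete block at 70–90 minutes. Suspect the same here: continued firing, like lingering cloudiness or unshrunken cells, could hide an effect still developing and lower your estimate.

1. Before booking, voltage-clamp a few neurons at your recording depth, temperature and flow.
2. Follow Ih during ZD7288 with 1.5-second steps from −60 to −130 mV, and find when block plateaus near completion.
3. Use that exposure. Until it is known, allow 90 minutes, measuring firing in the last five.
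4. Provisionally book 130 minutes plus setup for every slice, including vehicle controls.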